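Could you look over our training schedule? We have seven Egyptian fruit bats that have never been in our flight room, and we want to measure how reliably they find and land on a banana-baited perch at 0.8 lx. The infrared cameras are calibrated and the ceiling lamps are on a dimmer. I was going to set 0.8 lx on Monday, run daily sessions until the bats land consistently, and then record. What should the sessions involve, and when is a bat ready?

Turn the lamps up to about 28 lx on Monday, and keep each bat at that level until it has learned the task. Naive Egyptian fruit bats may fail to learn a perch's location in light as low as yours, although they can land there once the place is familiar. They probably learn the room by sight, which reaches farther than their sonar, and later draw on memory. Starting at 0.8 lx could leave you with few or no qualified bats after a hundred trials apiece.

1. Fix the perch where it will stand during recording and mark the spot exactly. Put banana in inaccessible containers elsewhere to control for smell. Let the bats fly freely in the lit room until they find the reward.
2. With the lights still up, release them from varied positions and give three minutes of rest after landings. A bat passes at 80% success on two consecutive days.
3. Drop to 0.8 lx, move nothing, and train until it meets that standard again. Let each animal take the time it needs.
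4. Record only after this second pass. If a bat stalls, try more lit practice or gradual dimming, though neither remedy has been tested. A bat moved straight after its first pass may adjust more slowly than one with long lit experience.

Score a landing as a success even if it takes several approaches, and tally direct landings separately. Trained bats circle more in dim light, where you can expect roughly four successes in five.

To see how much they depend on memory, shift the perch about 15 cm on at most one mid-session trial a day and watch for flights or clicks toward the old spot.

The evidence for this schedule is limited, so follow each bat's daily scores. It would not suit a question about learning without vision, and your bats may still see something at 0.8 lx.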